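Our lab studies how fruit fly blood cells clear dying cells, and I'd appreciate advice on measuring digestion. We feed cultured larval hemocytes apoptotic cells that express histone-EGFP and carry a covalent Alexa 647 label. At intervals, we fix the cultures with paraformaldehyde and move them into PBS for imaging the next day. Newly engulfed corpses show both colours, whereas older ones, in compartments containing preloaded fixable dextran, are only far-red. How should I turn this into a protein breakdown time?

The usual approach is to fit the decline in green relative to far-red, but that counts hidden EGFP as digested protein. Phagolysosomes acidify, and at pH 4.5–5 less than a tenth of EGFP fluoresces, while Alexa 647 stays bright. You cannot assume that fixation and a night in PBS reverse this.

Prepare paired cultures for every time point and fix them for 15 minutes in 4% paraformaldehyde. The crucial step is to permeabilize one of each pair using 0.25 mg/mL saponin in neutral PBS, allowing 20 minutes at room temperature. Photograph both in neutral buffer without altering acquisition or display settings. Select corpses by far-red and dextran signals, then compare their green intensity after subtracting background.

Any green that returns belongs to tag that had survived, so base your timing on the permeabilized series. Where none returns, confirm digestion with anti-GFP staining and cultures given lysosomal protease inhibitors.

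Support for this unmasking is qualitative and comes from a different cell type, and persistent acidity has not been established as the reason. Your pairs will show whether it affects hemocytes.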